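A working number carries with it the conditions under which it was chosen. I have been reading about diamide, an oxidant used to select tolerant bacteria. A dose that only delays Bacillus subtilis in broth can prevent every colony on agar, probably because a liquid culture consumes the chemical collectively while scattered cells face constant resupply. Borrowing the dose means wrongly expecting a plate to behave like a flask.

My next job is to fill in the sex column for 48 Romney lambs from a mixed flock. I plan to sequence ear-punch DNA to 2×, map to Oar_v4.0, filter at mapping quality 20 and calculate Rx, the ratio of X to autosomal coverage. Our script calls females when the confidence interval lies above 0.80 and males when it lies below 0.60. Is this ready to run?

Those two limits were also chosen elsewhere, and will treat whatever I feed them as more of the original material. Human genomes are my broth, and sheep on this assembly are my agar. Only the logic carries over, since the suspected cause in sheep is an incomplete reference. Ewes centre near 0.74 and rams near 0.42, instead of 1.0 and 0.5. I would get a list of males, hardly any females, and many apparent failures that extra sequencing would not rescue.

So the calling step needs changing. Unlike a dose, a cutoff can be set after the run, from the samples themselves. I will plot all 48 values, make sure there are two modes, and locate them by k-means with k = 2. My starting rule will be XX for a lower 95% bound above 0.65 and XY for an upper bound below 0.50. Since those limits lack validation against recorded sex, I will check several calls with the shepherd.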